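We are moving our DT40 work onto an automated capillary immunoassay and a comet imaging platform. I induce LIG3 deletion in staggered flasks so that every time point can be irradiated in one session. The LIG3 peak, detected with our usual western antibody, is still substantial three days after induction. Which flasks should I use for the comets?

LIG3 antibody signal can outlast LIG3 function in these cells, whichever instrument reads it. Ligation collapses by days 2 to 3, and apoptosis starts around day 4.

Incubate whole-cell extract from each flask with linearized, cohesive-ended plasmid, and compare products/(products + linear substrate) against diluted control extract. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair inside cells. Choose flasks with minimal joining and no rise in apoptosis, probably days 3 and 3.5, whatever the peak shows. Findings vary between labs, so verify that window in your line.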